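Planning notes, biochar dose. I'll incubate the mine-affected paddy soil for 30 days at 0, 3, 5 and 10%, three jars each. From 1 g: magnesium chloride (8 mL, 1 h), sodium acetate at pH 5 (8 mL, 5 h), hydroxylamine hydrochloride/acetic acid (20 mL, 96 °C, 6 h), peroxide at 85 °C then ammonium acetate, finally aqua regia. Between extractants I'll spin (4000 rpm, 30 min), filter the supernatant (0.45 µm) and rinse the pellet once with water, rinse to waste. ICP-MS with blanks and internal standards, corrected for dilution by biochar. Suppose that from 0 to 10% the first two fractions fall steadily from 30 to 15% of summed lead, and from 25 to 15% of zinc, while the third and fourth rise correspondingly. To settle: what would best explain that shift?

Your biochar goes into the extraction tube with the soil, so the shift could arise during either incubation or extraction. Its alkalinity might weaken the extractants, but 0.1 g supplies roughly 0.05 to 0.2 mmol of base against about 4 mmol of acetic acid in the buffer. The pH should hold, and metal missed by the unbuffered magnesium chloride should mostly emerge in the acetate, preserving their sum.

Biochar could also recapture dissolved metal and release it in later steps. That may exaggerate the lead shift, but molar acetate complexes lead, and zinc sorbs weakly at pH 5 in so much salt. Recapturing 40% of the labile zinc is unlikely.

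Floating char lost on filters or in rinses could remove metal too. However, that would shrink the summed recovery and inflate the residual percentage as well, whereas your gains are confined to fractions three and four.

The best explanation is real, dose-dependent immobilisation during incubation. Higher pH probably strengthens binding to iron and manganese oxides, while the biochar adds organic and mineral binding sites. Report it as a shift towards reducible and oxidisable forms, since these extractions don't identify the actual binding phases.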